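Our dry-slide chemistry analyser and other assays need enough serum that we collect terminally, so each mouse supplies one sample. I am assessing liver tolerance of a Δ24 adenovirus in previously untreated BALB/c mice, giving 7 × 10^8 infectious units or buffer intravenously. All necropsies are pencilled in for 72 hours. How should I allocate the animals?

Randomise them into two adequately sized cohorts, each with virus and buffer groups. Collect one near 12 hours and the other at 48–72, comparing ALT, AST and LDH with the matching controls.

The first cohort catches the short-lived rise accompanying capsid-associated Kupffer cell death, which your current schedule could miss entirely. The second catches potentially severe damage linked to viral gene expression. Neither alone demonstrates safety.

Some vectors show just the first phase in this strain, but experience varies between laboratories, so run a short time course with yours beforehand.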